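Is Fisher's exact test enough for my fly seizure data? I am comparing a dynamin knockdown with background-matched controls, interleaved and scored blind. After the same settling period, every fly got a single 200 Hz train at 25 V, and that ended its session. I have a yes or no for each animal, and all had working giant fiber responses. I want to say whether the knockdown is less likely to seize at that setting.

Yes, Fisher's exact test suits this design. Make a two-by-two table with genotype in the rows and seizure or no seizure in the columns, counting each fly once. Run the two-sided test, and report both proportions along with their difference and its 95% confidence interval.

There is a complication in some experiments on endocytic mutants, which arises when you keep raising the voltage on one animal. The early, ineffective trains may suppress a later seizure despite several minutes of rest, and may do so more strongly in one genotype. In that design, you would also test fresh flies starting above the typical threshold and compare the fractions seizing.

Your flies each had a single train, so there were no earlier ones to protect them. You can analyze the data you have without adding groups.

If the knockdown fraction is convincingly lower, write that it is less susceptible to a 25 V train under your conditions. Just keep the claim to seizure probability, because one voltage does not tell you how far thresholds have shifted.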